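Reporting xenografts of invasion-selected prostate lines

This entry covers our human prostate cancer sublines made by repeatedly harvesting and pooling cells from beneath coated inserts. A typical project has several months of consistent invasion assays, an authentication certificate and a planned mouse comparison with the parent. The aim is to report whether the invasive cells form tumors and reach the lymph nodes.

These data arise from two selections, first in the insert and then in the mouse. Parental-like cells that survive the first can dominate the second.

1. Find a distinguishing heritable marker, such as ploidy, because stable invasion does not establish purity.
2. Measure the selected cells' share of the injected batch, because proportions drift.
3. Compare it with their share of human tumor cells in every lesion, because size cannot reveal ancestry.
4. Confirm with a second marker, because ploidy can change.
5. Credit only recovered populations, because injection does not guarantee contribution.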